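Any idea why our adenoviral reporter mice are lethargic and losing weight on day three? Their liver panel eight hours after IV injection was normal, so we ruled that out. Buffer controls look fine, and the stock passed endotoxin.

Liver injury is still my best bet, because eight hours is too early to rule it out. IV adenovirus goes largely to the liver, and ALT often rises over the following days as viral genes and the transgene are expressed. That injury can be severe by 48 to 72 hours.

Have the vet see the mice today, provide warmth, wet food and fluids as advised, and apply your humane endpoints. Repeat ALT, AST and bilirubin now in both groups, with glucose and a blood count if volume allows. From any mouse euthanized, fix and freeze liver and spleen.

1. Vector hepatitis would show as high ALT with necrosis or inflammation on H&E. The fix is usually a lower dose, so pilot threefold and tenfold reductions. Check the dose in physical particles as well as infectious units, because a poor ratio can hide a large capsid load. Toxicity becomes common around 10^11 particles per mouse, and can occur at severalfold lower doses with oncolytic or other vectors that express E1A.

2. Systemic inflammation from the capsid can occur with endotoxin-free stock. It usually starts within hours, so it fits best if weight fell from day one and ALT is only mildly raised. Test leftover eight-hour serum for IL-6. Lowering the particle dose helps here too.

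3. A problem with the prep is likelier if this lot is new or the dose was previously tolerated. Retiter it, check for aggregates and replication-competent virus, and repeat the buffer exchange if it was purified on cesium chloride. Comparing it with a known good lot at equal particle dose is the quickest test.

Next time, weigh daily and sample at about 12 hours, 48 to 72 hours and day seven, staggering groups to stay within blood limits. Capsids can kill Kupffer cells, the liver's macrophages, with a brief early enzyme rise that a late bleed would miss. Not every vector and mouse strain shows both rises, so check the timing against buffer controls in your pilot. Include an empty vector to separate reporter toxicity from backbone effects. If you can't get enough expression at a tolerated dose, move to helper-dependent adenovirus or, for liver expression, AAV8.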